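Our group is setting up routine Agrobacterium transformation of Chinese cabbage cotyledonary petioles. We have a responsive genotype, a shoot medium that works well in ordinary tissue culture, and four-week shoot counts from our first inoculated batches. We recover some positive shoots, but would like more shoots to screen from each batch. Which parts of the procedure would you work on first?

Most people keep their established medium and put additives in with the bacteria, but infection changes hormone needs, and protection may come too late by then. Expect infection to cost about half your shoots. Germinate the donor seed on 50 µM tenoxicam, an immunity dampener, for roughly a third more shoots after inoculation. Leave it out of co-cultivation and shoot induction, where it adds nothing. Next, compare your current and several higher NAA concentrations on infected explants, with cytokinin fixed. The tenoxicam evidence is narrow, so confirm the gain against solvent-treated seedlings.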